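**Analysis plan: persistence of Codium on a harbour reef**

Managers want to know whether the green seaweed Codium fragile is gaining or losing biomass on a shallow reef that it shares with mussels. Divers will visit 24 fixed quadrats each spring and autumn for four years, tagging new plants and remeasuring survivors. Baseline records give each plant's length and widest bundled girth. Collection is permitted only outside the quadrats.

**Predictor.** We will repeat the baseline using length (L) and basal circumference (c), taken around all branches 2–3 cm above the holdfast with tape position and tension standardised. Widest girth is unsuitable because mussels lodging among the branches would enlarge it, making a settlement pulse look like seaweed expansion. Freeing branches from byssus could also remove tissue under observation. Divers will therefore score fouling without disturbing it.

**Estimation.** Roughly 200 outside plants will be measured in place, collected, cleared of animals and weighed. We will regress ln(mass) on ln(L × c), using a separate length-only model for plants of 2–10 cm. Bias-corrected predictions will be summed and divided by quadrat area.

**Decision rule.** A higher calibration R² will not reinstate widest girth, because fit cannot show whether a measurement will survive a heavy settlement season.

**Validation.** The rationale comes from unquantified observations on Ascophyllum and may transfer imperfectly. We will check agreement between divers, compare the model with length alone, and harvest nearby quadrats to check totals.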